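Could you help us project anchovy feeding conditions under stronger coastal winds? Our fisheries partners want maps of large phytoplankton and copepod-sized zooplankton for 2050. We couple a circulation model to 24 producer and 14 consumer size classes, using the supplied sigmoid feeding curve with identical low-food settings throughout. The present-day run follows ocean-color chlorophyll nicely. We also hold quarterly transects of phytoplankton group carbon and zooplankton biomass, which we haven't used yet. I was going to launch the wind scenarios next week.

Maps made now could badly understate anchovy food by sending the upwelled nutrients into cells too small for copepods to eat. Your sigmoid curve gives prey a refuge at low abundance, and that refuge is the same for every consumer. This can leave picoplankton on top and diatoms at the bottom, right up to the coast, without spoiling chlorophyll. The likely explanation is that the strongest nutrient competitors are also escaping their grazers.

Spend next week on the baseline, and above all make the refuge depend on consumer size.

First, assign each consumer a feeding threshold of T = a·V^0.27 mmol C/m³, with body volume V in µm³ and a = 0.012. A 10³ µm³ flagellate will keep feeding down to about 0.08, whereas a 10⁹ µm³ copepod will stop near 3. That contrast gives diatoms room to bloom.

Second, total each consumer's prey, weighted by its size preferences, to get F. Apply the threshold to this total, giving X = max(F − T, 0).

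Third, replace the sigmoid with a specific ingestion rate of gmax·X/(X + k)·(1 − exp(−ΛX)), and apportion it among the prey. Here gmax is the maximum rate, k is the half-saturation constant and Λ is 1 m³/mmol C.

Fourth, produce three otherwise identical hindcasts, using a = 0.012, a = 0.025 and one common threshold. The higher coefficient shifts biomass toward bigger organisms.

Fifth, bring out those transects. Select the coefficient using cross-shelf group carbon, the seasonal order of groups and the ratio of zooplankton to phytoplankton carbon.

Only then run the winds, carrying both coefficients forward if the transects cannot separate them. Tell your partners that the scaling rests on limited modeling of a single region. It can also eliminate some zooplankton classes, so verify that the sizes anchovy eat are realistically represented.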